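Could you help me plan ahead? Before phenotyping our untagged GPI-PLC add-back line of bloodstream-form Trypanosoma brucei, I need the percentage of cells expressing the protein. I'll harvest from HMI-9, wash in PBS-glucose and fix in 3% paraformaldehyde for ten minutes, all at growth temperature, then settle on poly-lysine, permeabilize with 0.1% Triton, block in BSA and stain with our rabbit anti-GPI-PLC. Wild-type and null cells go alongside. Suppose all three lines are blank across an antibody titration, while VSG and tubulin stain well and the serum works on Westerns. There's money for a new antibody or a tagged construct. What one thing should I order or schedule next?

The wild-type blank would be the informative one, since those cells make GPI-PLC whatever has happened to your add-back. Good tubulin staining would show that antibodies get inside, and the titration makes a simple dilution error unlikely. That leaves protein that has been lost from the cells, or protein that remains but cannot be recognized.

A tagged construct might get around recognition, but it would mean a new transfectant with its own integration and expression pattern. Its percentage of positive cells would not describe the untagged line you intend to phenotype, so I would set that option aside.

The serum might recognize only unfolded protein, which would fit the working Westerns. However, you would have tested it on just one preparation, and a replacement could fail on that preparation too. A denaturing fixative could also expose those epitopes for almost nothing.

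What concerns me most is how poorly your staining controls represent this enzyme. VSG is an enormously abundant coat and tubulin forms a detergent-resistant skeleton. GPI-PLC is a much scarcer, acylated protein with no transmembrane segment, concentrated on the flagellar membrane. Ten minutes of formaldehyde may leave it loose enough for Triton to extract. Alternatively, fixation at 37 °C, where crosslinking is faster and the membrane more fluid, may trap it with its epitopes buried. Both controls could look excellent in either case, and every well in your titration would share the fault.

I would schedule one fixation comparison with the existing serum and hold on to the money. Split wild-type and null cells between your warm protocol, chilling followed by longer paraformaldehyde fixation on ice, and cold methanol, staining the aldehyde samples with and without Triton. Count the add-back only under a condition that lights up nearly every wild-type cell while leaving the null dark. I cannot promise that one will work, but I am fairly confident that these two days are a better investment than either purchase.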